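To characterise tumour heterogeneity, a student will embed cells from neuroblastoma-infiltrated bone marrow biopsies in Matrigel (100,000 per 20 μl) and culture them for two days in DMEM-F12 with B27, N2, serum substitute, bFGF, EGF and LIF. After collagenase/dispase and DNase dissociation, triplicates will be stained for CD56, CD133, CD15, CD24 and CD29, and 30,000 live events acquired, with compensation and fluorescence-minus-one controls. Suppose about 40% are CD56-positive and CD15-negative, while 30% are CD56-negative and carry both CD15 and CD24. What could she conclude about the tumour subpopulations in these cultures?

A granulocyte precursor in the biopsy enters the Matrigel alongside the tumour cells, since nothing removes it. It then spends just two days in nutrient-rich medium near marrow stromal cells. Many mature neutrophils die in that time, but myelocytes and metamyelocytes can survive and keep maturing. Dissociation releases them into the live gate, where they are typically CD56-negative, CD15-positive and CD24-positive, exactly the phenotype of the second population.

To explain that population, such cells must make up 30% of live events. This is quite plausible, because the granulocytic series forms roughly half of nucleated cells in normal marrow, and two days allows little tumour overgrowth. Compensation and fluorescence-minus-one controls cannot expose the problem, since the staining is real. CD133 and CD29 also occur on blood-lineage cells.

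She therefore cannot conclude that there are two tumour subpopulations. The CD56-positive, CD15-negative 40% is probably mostly neuroblastoma, possibly with some natural killer cells, while the 30% is most likely residual myeloid cells. She should add CD45, CD66b and GD2, exclude leukocytes, including CD45-dim granulocytic cells, and recalculate the percentages within the tumour gate. Claiming a CD56-negative tumour subset would require sorting it and demonstrating the tumour's genetic abnormality.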